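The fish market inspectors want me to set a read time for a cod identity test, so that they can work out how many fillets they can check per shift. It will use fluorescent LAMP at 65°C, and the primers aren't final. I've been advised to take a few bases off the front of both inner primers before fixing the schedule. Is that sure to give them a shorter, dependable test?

A read time has to fall after weak positives rise and before blanks do. If I stay with ordinary F1c and B1c stems of 20-22 nt, I risk building the whole shift around a needlessly slow or noisy assay.

Does trimming work? Yes, it often makes LAMP faster or cleaner, and stems of 16-18 nt take around a quarter off threshold time. Is it certain for cod? No. The gain is established on one gene, with plasmid in the thousands of copies and guanidine present, and it says nothing about detection limit. Some sets don't speed up, never clear or get noisier at certain lengths.

So I'll order a series with both stems shortened from their 5′ ends to 18, 16, 14 and 12 nt, keeping the intact pair for reference and all else the same. I'll compute nearest-neighbor Tm for each stem alone and focus on 12-17 nt above 45°C. Every pair gets replicate positives and four no-template wells for 90 minutes. My candidate is the fastest one whose worst blank barely moves. If background hangs on, I'll try Tm 35-40°C, remembering that stems around 10 nt can be very slow.

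Next I'll put the candidate against the intact pair on cod DNA. Each gets three strong positives, eight negatives and eight replicates at the smallest amount the intact pair usually finds. Background could pass for a weak positive, so those products go on a gel to look for true ladders versus smears.

If the candidate wins on speed or cleanliness and detects as often, I'll confirm it with 20 negatives and a replicated dilution series in fillet extract. If it doesn't, I'll use the intact pair if adequate, or redesign elsewhere in the gene. Then I'll set the read time from the chosen pair's weakest required positives and its negatives, and calculate fillets per shift from that.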